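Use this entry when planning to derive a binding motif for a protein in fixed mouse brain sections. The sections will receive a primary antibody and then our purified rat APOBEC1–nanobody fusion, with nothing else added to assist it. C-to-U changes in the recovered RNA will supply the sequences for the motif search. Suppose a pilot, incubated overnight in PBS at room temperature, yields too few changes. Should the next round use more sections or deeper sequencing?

1. Before paying for either, move editing to 37 °C for 16 hours in 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and 0.2 U/µL RNase inhibitor. Lacking cofactors, purified rat APOBEC1 fusions can lose Sanger-detectable editing entirely at 75 mM NaCl or 25 °C. Extra tissue or reads cannot recover edits that were never made.
2. Test the batch alongside, because labs report different outcomes and evidence from one construct on one RNA only suggests a risk in brain. Sanger-sequence RT-PCR products from overnight duplicates at 20, 75 and 150 mM NaCl at 37 °C, 20 mM at 25 °C, and no enzyme.
3. Keep cold PBS for binding and washing, then rinse twice in cold editing buffer to remove salt. Don't assume these stages are free of editing.
4. Search clusters shared by three replicates, minus buffer-only clusters, to improve motif enrichment. Background persists, so compare with sections lacking primary antibody.
5. Once editing works, add sections if libraries are mostly duplicate reads. Otherwise, sequence deeper.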